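A fast Raman map, with its spectra clustered to pick out polymer, misses particles and gives much less total particle area than finding them in an optical image and measuring each one. This happens with polylactide microplastic, where a map with 10 µm steps and half-second exposures identifies only about half as many particles and, on a sparse filter, also takes longer. Covering the whole field does not guarantee a complete count. Be alert whenever particle numbers or sizes come from a short-exposure map, especially if visible particles are unassigned, shrunken or split.

A likely explanation is that short exposures leave spectra too weak to classify, especially at particle edges. Alternatively, the grid may simply be too coarse for small particles.

Take counts and outlines from an optical image, and identify each particle with one longer spectrum near its centre. Use about 20 seconds of signal and match it against a library. Four 5-second accumulations at 3 mW, with a 532 nm laser and a 20× objective, work for polylactide. One spectrum does not always give a match, and on a crowded, dirty filter most can fail, so report unmatched particles as unidentified.

To find the particles, photograph the filter in darkfield and apply an adaptive Gaussian threshold in two passes, with windows above 49 pixels for large particles and above 9 for small ones, scaled to your resolution. This finds more real particles than a global Otsu threshold, though it also gives more false positives. A workable way to get sizes is to hold the filter flat and tune the settings against hand-marked images for count, area and Feret diameters. Treat the resulting areas as estimates.

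Optical counting itself reads low when particles touch or are very small. Keep the filter sparse, and choose a resolution at which your smallest target covers more than 50 pixels. At 2 µm per pixel, that means a round particle about 16 µm across.

Results differ between labs, and the shortfall may not carry over to other polymers, instruments, settings or environmental samples, so check your own system before trusting or discarding a map. Overlay your usual map on an optical image of a few uncrowded fields and take a 20-second spectrum from each visible particle. Then compare the confirmed counts and outlines with those from the map.

Keep mapping if the two agree closely enough for your purpose, and otherwise switch to optical targeting. Where you must map, first try finer steps or longer exposures, which cost time and may reduce the loss, and repeat the check before reporting counts or sizes.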